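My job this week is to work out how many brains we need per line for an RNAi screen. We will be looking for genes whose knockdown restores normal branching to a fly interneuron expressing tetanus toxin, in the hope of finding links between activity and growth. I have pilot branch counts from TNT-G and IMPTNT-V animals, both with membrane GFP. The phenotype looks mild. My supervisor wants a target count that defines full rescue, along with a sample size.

I should measure reporter-only flies alongside both toxin lines before fixing either number. The pilot invites me to treat IMPTNT-V as normal, yet that construct can shift branching a little and may have some activity left. If it leans toward TNT-G, I would score partial rescue as complete, and true rescue might look like an overshoot.

The budget is affected too. Sample size scales roughly with the inverse square of the difference sought. If the control hid a quarter of the change, I would plan for nearly twice the brains needed to detect full rescue.

First, I will rear the three genotypes with one driver, reporter and background, sacrificing imaging regions if necessary to keep both controls. I will label a single cell wherever it tangles with its opposite partner. Dendritic and terminal branch points go in different columns so that opposing changes survive the analysis.

Next come the regional means, R for reporter only, I for inactivated and T for active. I need confidence intervals for the full phenotype (T − R), the control's displacement (I − R) and the remainder (T − I), which is all the pilot measured.

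Then I will judge the control. Only an I − R interval that excludes shifts big enough to change our hit calls lets me treat it as neutral. If I falls between the others, the pilot may have undersold the phenotype. If I and T sit equally far from R, I cannot separate lingering activity from nonspecific effects, and the screen should wait. I must also confirm that uneven reporter brightness is not producing the gaps.

Finally, I want a Kir2.1 repeat before we call this an activity screen, since disrupted vesicle trafficking could affect growth by itself.

After that, R becomes the rescue target and T − R feeds the power calculation. I cannot simply adjust the pilot, because support for the control's effect is narrow and offers no general correction.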